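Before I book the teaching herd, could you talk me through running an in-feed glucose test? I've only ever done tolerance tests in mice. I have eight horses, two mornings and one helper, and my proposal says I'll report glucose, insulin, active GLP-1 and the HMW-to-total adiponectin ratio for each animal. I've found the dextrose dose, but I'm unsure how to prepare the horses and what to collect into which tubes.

I'd test four horses each morning, staggered by 15 minutes, sampling at 0, 60, 120 and 180 minutes. Add 30 minutes if the early GLP-1 rise matters. For insulin screening alone, 0 and 120 will do.

1. Beforehand, confirm ethical approval, weigh the horses and review any laminitis history with the vet. Offer the test feed for a few days, since refusal is the usual problem.
2. Stable them overnight with water and one slice of hay at about 10 pm, then no other feed.
3. Have jugular catheters placed under local anaesthetic at least 30 minutes before baseline. Avoid sedation, because xylazine and detomidine suppress insulin.
4. Take the baseline, then feed the dextrose in about 500 g of damp, low-sugar chaff and bran. Time from the first mouthful, record eating time and weigh leftovers. Retest poor eaters another day.
5. At each draw, discard 5 mL, collect your samples and flush with saline. Take 2 mL into fluoride oxalate for glucose, 10 mL into a plain tube for insulin (plus adiponectin at baseline), and 4 mL into chilled EDTA for GLP-1.
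6. Preload the EDTA tubes with DPP-4 inhibitor, typically 10 µL of commercial solution per mL of blood, because active GLP-1 degrades within minutes. BD P800 tubes are easier but dearer.
7. Ice the EDTA and fluoride tubes and spin within 30 minutes at 1,500 g for 10 minutes, ideally cold. Let serum clot for 30 to 60 minutes at room temperature before spinning. Freeze single-use aliquots on dry ice and store at -80°C.

Report the adiponectin ratio from baseline serum, measuring both forms in the same sample. Don't substitute a later draw, because the glucose meal can raise HMW adiponectin within two hours while total changes little, inflating the ratio. Check that all your kits are validated for horses. Have your helper hold horses during draws and spin between them, with a centrifuge at the yard and every tube labelled the night before.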